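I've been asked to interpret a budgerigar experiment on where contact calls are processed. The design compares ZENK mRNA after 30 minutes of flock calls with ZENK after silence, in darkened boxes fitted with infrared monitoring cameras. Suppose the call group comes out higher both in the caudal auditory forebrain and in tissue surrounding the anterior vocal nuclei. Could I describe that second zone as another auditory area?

I couldn't on that evidence. Movement induces ZENK in parrots, and tissue next to vocal nuclei is just where I would worry about it. In songbirds, playback can provoke hopping even in darkness. I don't know whether these calls make our budgerigars move, so that is a risk I need to check.

I'll have the camera recordings scored for hopping, climbing and other movement by someone who hasn't seen the sections. With no accepted threshold for stillness, we'll set our own and hold both groups to it. The comparison that matters is between awake birds that sat still through the calls and those that sat still through silence. I'll examine active birds separately. If the recordings weren't saved, we need a filmed repeat.

If the anterior zone is higher in still listeners, I'll call it hearing-responsive, which wouldn't exclude a movement response too. If it is higher only in active birds, I'll leave its function unassigned and request a group that moves without playback.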